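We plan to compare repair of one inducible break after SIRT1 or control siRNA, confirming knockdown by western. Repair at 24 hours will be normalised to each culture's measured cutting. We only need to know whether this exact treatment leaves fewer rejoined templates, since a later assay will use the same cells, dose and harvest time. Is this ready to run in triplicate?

Best answer: Unequal cutting would be the common objection, but you measure and correct for it. Your design also pairs partial removal with a very small target, and a remnant can keep such a target supplied. Calcium spiking similarly survives disabling mutations in ORAI channels, probably because a trace of calcium still enters. SIRT1 can reach a break despite a strong knockdown, so calling it dispensable would require following its occupancy and histone mark there throughout repair.

Your question, though, concerns what the treatment does to template yield. Any SIRT1 that lingers in this test will also linger in the later assay, so its contribution belongs in your answer. Run the plan as written, without ChIP. Keep the dose and timing fixed, and report the rejoined fraction, with its uncertainty, as the result of this siRNA treatment.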